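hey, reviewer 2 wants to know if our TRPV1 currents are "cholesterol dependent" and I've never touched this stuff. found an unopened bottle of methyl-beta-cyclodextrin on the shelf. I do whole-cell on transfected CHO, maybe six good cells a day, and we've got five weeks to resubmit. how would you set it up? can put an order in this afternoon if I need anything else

Five weeks is enough. I'd pretreat coverslips and compare three groups: vehicle, MβCD, and MβCD followed by cholesterol add-back. Your unopened bottle should be fine. This afternoon, order water-soluble cholesterol (the cholesterol-MβCD complex) and an Amplex Red cholesterol kit, so you can show both depletion and rescue. Add a statin and lipoprotein-deficient serum for confirmation.

Make 5 mM MβCD fresh in serum-free medium, about 6.6 mg/ml, checking the bottle's average molecular weight. Treat for 30 minutes at 37 °C, wash, and patch within an hour without returning cells to serum. For rescue, follow with about 0.25 to 0.5 mM complexed cholesterol for 30 minutes, remembering that most of that powder is cyclodextrin. Give controls the same washes and serum-free time. Keep MβCD out of the recording bath, because it binds capsaicin and can fake inhibition.

Spend the first few days checking seals and measuring cholesterol per unit protein in sister wells, aiming for a 30 to 50% drop. Depleted cells can round up and get fragile, so use poly-lysine coverslips and drop to 2.5 mM if seals suffer. If depletion is weak, check currents before going to 10 mM, since bulk cholesterol can miss membrane changes.

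Keep your paper's recording protocol, ideally applying about 100 nM capsaicin and then a saturating 3 to 10 µM in calcium-free bath to limit desensitization. Compare peak pA/pF and the low-to-high response ratio, which is less affected by variable expression. Aim for 12 to 15 cells per group across at least three transfections, interleaving groups daily and picking similarly fluorescent cells. That's about eight good recording days, so budget three weeks.

If currents change and add-back restores them, call the effect MβCD-sensitive and reversed by cholesterol loading. MβCD can also remove phosphatidylcholine and sphingolipids, and added cholesterol may compensate. That doesn't happen everywhere, so before saying "cholesterol dependent", have those lipids measured or reproduce the effect with about two days of statin in lipoprotein-deficient medium, confirming that cholesterol fell. A smaller maximum could reflect either gating or fewer surface channels. If rescue fails, check that cholesterol actually recovered. And if nothing changes despite confirmed depletion, report that with a confidence interval, which answers the reviewer just as well.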